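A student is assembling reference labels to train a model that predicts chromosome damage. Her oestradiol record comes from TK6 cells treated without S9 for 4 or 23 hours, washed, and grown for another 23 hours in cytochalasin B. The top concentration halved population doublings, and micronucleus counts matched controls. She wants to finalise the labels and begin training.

**What would entering "negative" get wrong?**

It could teach the model a false negative. Oestradiol can induce micronuclei after two days despite appearing inactive after one.

**Don't toxicity and recovery make the record reliable?**

No. Slowed cells may need to divide with oestradiol present, which recovery cannot provide. That explanation remains unproven.

**What should she do before training?**

She should withhold the label and request 48 hours of exposure, washout, then 23 hours in cytochalasin B, with time-matched controls. Evidence for this timing is limited, so the original schedules should run alongside.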